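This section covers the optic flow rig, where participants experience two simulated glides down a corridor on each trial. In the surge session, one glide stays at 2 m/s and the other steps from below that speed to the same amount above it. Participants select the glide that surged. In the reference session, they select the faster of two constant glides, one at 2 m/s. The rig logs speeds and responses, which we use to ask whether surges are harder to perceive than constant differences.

Report the surge threshold as (end speed − V)/V, where V is 2 m/s.

1. Fit surge accuracy against d = end speed − V. Participants can answer by comparing how the glides finish, so using the entire surge would double their threshold. Dividing by starting speed would inflate it again.
2. Fit reference accuracy against Δ = test speed − V, and plot Δ/V alongside d/V. Use corridor speeds and the same accuracy criterion for both, so that the numbers are comparable.
3. List the entire surge as a labelled secondary result. A deficit confined to that scale does not demonstrate lower sensitivity.
4. Calculate within-participant d/Δ with a confidence interval. Comparing finishes predicts 1 and comparing within-glide changes predicts 0.71, so only values reliably above 1 suggest an added cost. Agreement with a prediction does not prove that strategy.
5. Include equal-speed reference trials with one glide lasting longer and going farther, because those cues can substitute for speed. Test choices binomially against 50%. Favouring the longer glide suggests reliance on distance, and avoiding it suggests reliance on duration.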